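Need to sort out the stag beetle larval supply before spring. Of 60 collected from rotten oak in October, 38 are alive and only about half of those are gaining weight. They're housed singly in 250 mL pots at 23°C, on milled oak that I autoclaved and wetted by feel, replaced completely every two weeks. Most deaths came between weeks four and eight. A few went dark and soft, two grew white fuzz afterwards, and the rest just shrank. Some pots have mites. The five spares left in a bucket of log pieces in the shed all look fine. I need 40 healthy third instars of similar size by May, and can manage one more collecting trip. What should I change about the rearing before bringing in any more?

I'd change the substrate and stop replacing it so often. Stag beetle larvae depend on wood conditioned by fungi and on microbes from their own frass. Autoclaving and fortnightly changes remove that living community, and the shrinking larvae and healthy spares both point to slow starvation. Warmth and uneven moisture in small pots come next. The fuzz and mites are probably secondary, though you should isolate sick larvae and discard substrate from any deaths.

Use soft, white-rotted oak from the collection site, coarsely crumbled and unsterilised, with predators such as click beetle larvae picked out. Fermented hardwood flake soil is a good fallback. Pack it firmly into ventilated pots of about 1 litre, or 2 litres or more for large Lucanus, and keep the larvae singly. It should clump when squeezed without dripping, usually at around 55 to 60% water. Weigh each pot and top up to that weight weekly. Replace only a third to a half every six to eight weeks, keeping some frass, and weigh the larvae then. Assuming a temperate species, keep them dark at 18 to 20°C.

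Move the survivors over now, adding a little material from the shed bucket, and leave the five spares where they are. Reweigh once after four weeks, when most should be gaining. If they aren't, switch to log pieces at shed temperature, which you know keeps them healthy.

Count on only the 19 or so that are growing, and collect about 40 more if the site and any permit allow, leaving room for losses and size matching. Go after that four week check, but by March if possible, so they have time to settle. Take mostly third instars, judged by head capsule width, since younger ones may not get there by May. Avoid very yellow, fully fed individuals, which may pupate, and hold the largest cooler. Carry them separately in their own wood, and bring back enough of it to last the whole project.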